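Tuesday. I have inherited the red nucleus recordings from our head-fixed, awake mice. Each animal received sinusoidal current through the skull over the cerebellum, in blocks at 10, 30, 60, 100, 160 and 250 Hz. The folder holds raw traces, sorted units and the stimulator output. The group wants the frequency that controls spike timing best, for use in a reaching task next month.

My ranking will only be fair if the score recognizes every shape of locking. These neurons sit downstream of folded cortex, where oppositely oriented Purkinje cells probably respond on alternate half-cycles. That could give two spike clusters half a cycle apart, whose vectors cancel. In anesthetized rat thalamus this tends to happen at the most effective frequencies, so ordinary phase locking could make me discard our best setting. I cannot assume awake mice match, and will have to look.

I will draw phase histograms for every unit in every block. From the N phases θ, I will get PLV1 = |mean(exp(iθ))| and then PLV2 = |mean(exp(2iθ))|, which stacks opposite clusters. A unit responds if its larger value clears a conservative 4.2/√N, and is bimodal if that value is PLV2.

Bursts could raise chance levels, so I will rescore with unrelated false cycle lengths and vary the cutoff. I also need to subtract a moving cycle-averaged artifact template before trusting the sorting. The group gets both tuning curves and the bimodal fraction, with a warning that PLV2 scores equally wide peaks lower.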